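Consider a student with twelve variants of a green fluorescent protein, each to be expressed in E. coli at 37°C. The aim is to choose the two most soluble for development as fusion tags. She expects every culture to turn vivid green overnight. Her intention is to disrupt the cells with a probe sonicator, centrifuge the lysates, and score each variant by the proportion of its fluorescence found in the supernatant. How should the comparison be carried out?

The sonicator is the detail that matters. A fluorescent protein can make E. coli vivid green while most of it is insoluble, and practical experience is that sonication can move aggregated protein into the supernatant, so that a poor variant scores well. Laboratories differ in what they find, so the student should check this with her own variants. Her default should be the mild detergent reagent B-PER, without sonication, a serviceable screen although not one proven superior.

1. Grow replicates with the same temperature, maturation time and freezing history, including an empty vector and a soluble control such as mEGFP.
2. Add 4 mL of B-PER per gram of wet cells. Vortex gently until fully resuspended, then rock for 15 minutes.
3. Reserve some whole lysate, and centrifuge the remainder above 20,000 × g for 10 minutes.
4. Remove the supernatant, and resuspend the pellet in B-PER to an equal volume.
5. Read the supernatant (S) and pellet (P), subtracting background and diluting into the linear range. The extracted fraction is S/(S + P), and S + P should approximate the whole lysate.
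6. Inspect the control. Intact cells also give a fluorescent pellet, so poor extraction calls for better lysis of every sample, for example by freezing and thawing.
7. Run the fractions on SDS-PAGE to reveal dark, misfolded protein.

Before discarding any variant, she should split cultures of several variants and the control between B-PER and sonication, spinning both alike. If the extracted fractions agree, either method serves. If sonication raises one, both supernatants go onto a size-exclusion column. Additional fluorescent aggregates support using B-PER, whereas additional protein of normal size suggests that B-PER under-extracts.

Differences smaller than the replicate variation count as ties. Because even well-extracted protein can be aggregated, she should regard the ranking as provisional and adopt her two tags only after size-exclusion chromatography confirms them.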